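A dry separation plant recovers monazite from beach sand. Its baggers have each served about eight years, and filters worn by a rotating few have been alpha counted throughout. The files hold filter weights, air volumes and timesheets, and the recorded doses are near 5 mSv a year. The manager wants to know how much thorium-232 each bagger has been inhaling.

Inhaled dust leaves two records, one on a filter and one in the body.

The filter collects only a fraction E of the inhalable activity. Measure the activity median aerodynamic diameter and use a sampler validated for it, since seven-hole heads can miss half or more at 10 µm and above. Collected dust then absorbs a percentage P ≈ 30.3L − 4.90L² + 0.283L³ of the alphas, where L is loading in mg/cm². Thus true concentration is C = measured concentration/[E(1 − P/100)].

Intake adds across shifts, so average C arithmetically. Review groups whose geometric standard deviation reaches 2.5, and sample the most exposed people repeatedly. The chain emits six alphas at equilibrium, so thorium-232 intake is C × hours × B/6, where B is 1.2 m³/h for light work or 1.7 for heavy work.

This estimate still assumes that the sampled shifts represent each person. Group records can be severalfold low, and whether these corrections close the gap is untested. Long-serving baggers therefore need the second record.

Retention and excretion are proportional to intake I, so a body measurement is M = background + I × m. Here m is the current ICRP model prediction for 1 Bq/day over eight years, assuming slow Type S absorption, nose breathing and the measured particle size. Therefore **I = (M − background)/m**.

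After several years, m is roughly 0.2 mBq/day in urine or 20 Bq in lung. Confirm detectability first: urine ICP-MS reaches 0.002–0.01 mBq/day, while lung counting needs 10–30 Bq. Measure background in unexposed controls, and repeat the 24-hour collections, each uncertain by a factor of about 1.6.

Vary the assumptions behind m. Particle size and mouth breathing shift intake two- to threefold. Slower dissolution raises urine estimates but barely affects lung estimates, so obtain both where feasible.

Compare I with air estimates for the same eight years. If they persistently disagree, investigate sampling, grouping and respirator use, then reassess that bagger's intake.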